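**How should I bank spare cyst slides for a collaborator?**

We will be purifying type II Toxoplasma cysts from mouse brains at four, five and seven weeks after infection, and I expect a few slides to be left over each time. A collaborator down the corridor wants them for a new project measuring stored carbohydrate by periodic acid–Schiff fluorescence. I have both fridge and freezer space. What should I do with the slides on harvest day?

**Best answer:** Give them 30 minutes in 4% paraformaldehyde in phosphate-buffered saline (PBS), then keep them in PBS at 4 °C. A jar of methanol at −20 °C is tempting for banking, but purified brain cysts preserved that way give a fainter amylopectin signal, although the overall trend across infection survives. Mixing the two treatments could mimic a carbohydrate difference, so your collaborator should never pool their intensities. Long storage in PBS isn't established as harmless, so agree on staining dates now and put all three harvests through paraformaldehyde.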